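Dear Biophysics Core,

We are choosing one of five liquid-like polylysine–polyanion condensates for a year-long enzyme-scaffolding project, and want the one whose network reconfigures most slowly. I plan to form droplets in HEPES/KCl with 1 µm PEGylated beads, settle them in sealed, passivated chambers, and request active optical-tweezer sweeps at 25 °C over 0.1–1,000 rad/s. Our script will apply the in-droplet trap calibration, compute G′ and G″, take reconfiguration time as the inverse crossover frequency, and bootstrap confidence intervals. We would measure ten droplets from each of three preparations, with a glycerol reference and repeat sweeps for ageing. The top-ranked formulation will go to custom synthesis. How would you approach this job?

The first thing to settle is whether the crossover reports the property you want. It does if the material has one Maxwell mode. What if the chains also relax internally, faster than the network rearranges? That motion adds viscous loss, so G′ overtakes G″ at a higher frequency. In a two-mode model, once the fast mode has more than about a quarter of the slow mode's viscosity, even a single clean crossing lies nearer the fast time. Your five formulations could fall on either side of that threshold, so the slowest network might appear among the quickest. Glycerol, ageing sweeps and tight confidence intervals would give no warning, because the moduli themselves would be correct.

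I would keep your measurements and change the script to fit both moduli simultaneously to two Maxwell modes, using one where it is sufficient. Rank by the slower fitted time with bootstrap intervals, and commit to synthesis only when the leader is clearly separated and its relaxation rate falls within your sweep.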